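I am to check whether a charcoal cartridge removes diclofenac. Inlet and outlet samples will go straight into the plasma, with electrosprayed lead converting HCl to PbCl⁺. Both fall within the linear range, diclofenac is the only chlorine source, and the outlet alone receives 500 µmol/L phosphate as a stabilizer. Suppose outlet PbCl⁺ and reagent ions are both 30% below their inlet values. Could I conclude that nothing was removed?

Saturation could mask removal, but I will be within the linear range. My real assumption is that two matching falls have one explanation. When a reference responds more strongly than its signal, dividing can erase a real change. In calcium imaging, two fluorescence signals fade at different rates, so their ratio moves although calcium doesn't.

Here phosphate explains the whole reagent fall but only about a tenth off PbCl⁺. I could be missing roughly 20% removal.

For lead, depletion runs at about triple the chlorine suppression, probably because the resulting PbH₂PO₄⁺ still ionizes HCl. Its aqueous formation constants give a useful hint of that selectivity. I'll measure a fixed chlorine standard with and without 500 µmol/L phosphate, correct the outlet by that response, and verify with a spiked outlet sample.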